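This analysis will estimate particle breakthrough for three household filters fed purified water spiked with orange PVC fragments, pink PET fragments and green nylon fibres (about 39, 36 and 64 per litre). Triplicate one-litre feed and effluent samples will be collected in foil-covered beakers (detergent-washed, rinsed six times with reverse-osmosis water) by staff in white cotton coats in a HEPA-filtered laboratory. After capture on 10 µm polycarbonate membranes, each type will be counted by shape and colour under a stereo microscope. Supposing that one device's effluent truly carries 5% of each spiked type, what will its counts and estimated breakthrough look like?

Let's follow a litre through and ask what could add or remove a coloured particle. We expect only about seven in the effluent, so even three or four false counts would matter.

Could stray material supply them? The coats shed white cotton, the foil could shed metallic flakes, and the filtered air and rinse water should contribute very little. To be counted, a stray must be an orange fragment, a pink fragment or a green fibre resembling our spike, which ordinary dust will rarely be. The credible source is a beaker that previously held feed. However, adding even one particle would require nearly 1% of that feed to survive detergent and six rinses and then come loose in the next sample, which is unlikely.

Could we instead lose or disguise particles? Water and traces of detergent won't dissolve or bleach PVC, PET or nylon, and there is no oxidant, solvent or heating step to alter their colours. Nylon absorbs a little water but remains a green fibre. The polycarbonate membrane retains particles large enough to identify this way. A few may cling to the beaker or funnel, but similar proportional losses from feed and effluent cancel in the ratio.

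So we should see averages of about 2 PVC fragments, 2 PET fragments and 3 nylon fibres per litre, or roughly 21 particles across the triplicates against 417 in the feed. Estimated breakthrough will centre on the true 5%, with counting uncertainty of roughly one percentage point overall and two for each type. An occasional zero for one type in a single litre is expected.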